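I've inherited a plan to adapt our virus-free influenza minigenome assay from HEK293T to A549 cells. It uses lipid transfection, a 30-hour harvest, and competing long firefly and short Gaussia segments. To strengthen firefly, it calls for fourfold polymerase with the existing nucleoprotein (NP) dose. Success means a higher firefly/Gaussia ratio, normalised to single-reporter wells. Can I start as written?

The pass criterion is a quotient, and the intervention reaches every term in it. When a reference moves, its movement gets credited to the thing being measured. I remember this from antigen presentation, where degrading a protein can raise both its displayed fragment and the total of the carrier displaying it, so that fragment per carrier undersells the change.

My reference could sink instead. If firefly alone drops, I might pass a recipe that weakens the very signal I need.

In HEK293T cells, polymerase without extra NP can cut raw expression, firefly most, while the ratio improves. The explanation is probably NP scarcity, and rescue has appeared only with both raised. I can only suspect the same in A549, so I'll pilot baseline, fourfold NP, fourfold polymerase and fourfold both, at constant total DNA, with reporters alone and mixed. Comparing each raw reading with baseline should reveal any hidden loss. My new criterion is more raw firefly in the mixed wells.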